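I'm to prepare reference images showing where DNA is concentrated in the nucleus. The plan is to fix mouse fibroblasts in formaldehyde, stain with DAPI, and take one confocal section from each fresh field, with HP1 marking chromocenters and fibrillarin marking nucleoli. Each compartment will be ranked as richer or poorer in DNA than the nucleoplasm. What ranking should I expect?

Bleaching hardly matters, since each field is scanned only once.

I will, though, be reading DNA abundance from a single stain across unlike compartments. That gives the wrong order if one of them stains weakly enough to hide an enrichment. It probably happens in the heterochromatin bodies of developing Tetrahymena macronuclei, which for unknown reasons are dim with DAPI but intense with an anti-DNA antibody. For those I would need the antibody, supported by in situ hybridization.

But these are mouse cells, and both compartments are well characterized. Chromocenters are tightly packed satellite DNA and are DAPI-bright, while nucleoli really do hold little DNA. The dye and the independent evidence agree on the order, which is all I need.

I expect chromocenters above the nucleoplasm and nucleoli below it. I'll use DAPI as the only DNA label and rank them as planned.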